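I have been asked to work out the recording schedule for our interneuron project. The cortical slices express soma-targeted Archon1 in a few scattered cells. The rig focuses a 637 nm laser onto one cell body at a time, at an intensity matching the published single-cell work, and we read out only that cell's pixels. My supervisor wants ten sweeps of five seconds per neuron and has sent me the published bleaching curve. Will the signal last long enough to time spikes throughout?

My instinct is to read the answer off the curve, so I should first ask whether it describes our kind of recording. I know it can mislead when people light a slice with a lamp or LED and average over a patch of tissue. Archon1 is only weakly excited there, everything else that fluoresces enters the average, and the baseline can sink by several percent in seconds. Background fading may be the reason, although that is not established.

We also use slices, but we put a strong red laser on one labeled cell and measure that cell alone. That is the regime the curve describes, so I can plan from it in the ordinary way.

First, I will total the exposure. Ten sweeps of five seconds make 50 seconds, to which I must add any time spent focusing with the laser on.

Second, I will look up the fraction of fluorescence remaining after that exposure. If shot noise dominates, the signal-to-noise ratio should scale roughly with the square root of that fraction, which tells me whether spikes that are clear at the start will still be clear at the end.

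Third, I will keep the laser at the planned intensity and shutter it between sweeps, so that my exposure total holds.

Fourth, I will process the traces as we normally do. I will subtract local background, fit a slow baseline with the spikes masked, and compute (F − F_baseline) / F_baseline before detecting spike times.

Fifth, I will compare spike height with noise in each cell's first and last sweeps, as I would for any indicator.

If the lookup leaves a comfortable margin, I will tell my supervisor to keep the ten sweeps. Nothing here calls for a separate survey of tissue drift or a different sensor.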